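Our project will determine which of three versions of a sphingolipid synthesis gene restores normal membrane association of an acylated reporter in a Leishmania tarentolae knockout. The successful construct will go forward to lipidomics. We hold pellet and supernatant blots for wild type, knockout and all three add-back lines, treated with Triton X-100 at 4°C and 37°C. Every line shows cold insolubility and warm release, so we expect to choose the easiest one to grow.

The uncomplemented knockout also looks normal, so these conditions cannot demonstrate rescue. Cold can preserve even feeble association, and 37°C disrupts even firm association. We will postpone selection and proceed as follows.

**Calibration.** We will extract wild type at several temperatures and adopt the one where release first begins. The search will center on 20°C, a lightly supported starting value. Temperature and timing will be locked before other lines are tested.

**Measurement.** At least three independent cultures per line will receive 1% Triton for 10 minutes at that setting and at both extremes. Parallel cytosolic GFP controls must remain soluble.

**Primary analysis.** The outcome will be pellet signal divided by soluble signal, after background subtraction, at the intermediate temperature. Welch's t-test will first compare knockout with wild type. If they do not separate, this assay cannot guide selection.

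**Decision.** A construct will advance if its ratio rises above the knockout's and approaches wild type's, judged with confidence intervals. A nonsignificant difference from wild type will not suffice. Microscopy must also confirm membrane localization.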